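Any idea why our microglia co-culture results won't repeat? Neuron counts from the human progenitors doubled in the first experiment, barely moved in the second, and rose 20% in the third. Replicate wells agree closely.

My best bet is that the microglia were in a different state each time. Close replicates suggest your pipetting and counting are consistent, so look at what changes between experiments, in this order.

1. Microglial preparations vary with donor, harvest, time since thawing and handling, all of which alter what they secrete. Use one batch with a fixed recovery period, and count IBA1-positive cells at the end, because equal seeding doesn't guarantee equal survival. Save supernatant for TNF and IL-6 measurements.

2. The progenitors may have started from different baselines. Passage and density affect neuron yield, and cultures already differentiating well leave little room for improvement. Extended passaging can also blunt the response to secreted factors, so check whether the weaker runs used much older cells. Thaw a matched vial for each run, ideally below passage 10, and fix both confluence at harvest and seeding density.

3. The medium may have differed. Reserve single lots of B27, matrix and cytokines, and wash the microglia to limit carryover. Give controls identical medium, including any IL-34 or M-CSF. Check the base too, since Neurobasal/B27 can mask the neuronal response to monocyte factors even while proliferation falls. That may not hold for microglia, but if the base changed between runs or responses stay weak in Neurobasal, compare it with KnockOut DMEM/F-12, each with 2% B27.

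4. Staining or analysis may have shifted. Reanalyse the images blind with the same rules, checking a few fields by hand. HuC/D is easier to count than beta-III tubulin in crowded cultures.

Before culturing anything, plot raw neuron counts and total nuclei for all three runs. If the doubling came from unusually low controls, suspect the progenitors or medium. If controls were steady and the co-cultures moved, suspect the microglia first, though steady controls don't prove the progenitors were equally responsive. If neurons and total cells rose together, you may be measuring survival or proliferation.

Then cross two microglial preparations with two progenitor batches on one plate, including each progenitor batch alone, and see which the effect follows. Hold the ratio constant, for example one microglial cell to five progenitors. If microglial survival remains erratic, frozen aliquots of pooled conditioned medium are steadier, although they miss contact effects.

It is also possible that nothing is broken and the first run overestimated a modest effect. You have three independent observations, so plan another three or four and analyse treated versus control paired by experiment.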